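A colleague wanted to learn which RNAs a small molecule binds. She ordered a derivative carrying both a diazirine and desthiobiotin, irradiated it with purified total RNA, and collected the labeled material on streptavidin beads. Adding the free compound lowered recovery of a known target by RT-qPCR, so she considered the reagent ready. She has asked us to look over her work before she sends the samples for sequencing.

Her competition test does not establish selectivity. Desthiobiotin or its linker appears to stick weakly to RNA, and irradiation makes those contacts permanent. The resulting background can hide her target in sequencing even though its capture is competable. She should remake the probe with a small terminal alkyne, crosslink at 365 nm, ethanol-precipitate, and only then attach desthiobiotin azide by copper-catalyzed click chemistry. Losing about half the material is worth the cleaner capture. She should process a matched diazirine-alkyne probe lacking the ligand alongside it and call hits against that control.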